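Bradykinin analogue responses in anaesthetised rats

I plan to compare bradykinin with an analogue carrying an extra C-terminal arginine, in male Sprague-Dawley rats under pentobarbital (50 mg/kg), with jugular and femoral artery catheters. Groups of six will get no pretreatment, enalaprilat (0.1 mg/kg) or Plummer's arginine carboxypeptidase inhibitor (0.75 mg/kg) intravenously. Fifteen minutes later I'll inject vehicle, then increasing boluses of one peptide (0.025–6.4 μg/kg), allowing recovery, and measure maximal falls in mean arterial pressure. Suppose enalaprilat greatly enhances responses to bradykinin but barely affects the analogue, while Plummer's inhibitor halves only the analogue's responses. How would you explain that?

I start with what each enzyme does. Angiotensin-converting enzyme destroys most intravenous bradykinin during its first passage through the lungs, so enalaprilat should greatly increase the amount reaching systemic arterioles. Arginine carboxypeptidases remove a C-terminal arginine. That is normally a minor route of bradykinin inactivation, but applied to this analogue it would produce bradykinin itself.

Before accepting that, I wonder whether the groups start from comparable pressures. Enalaprilat can lower resting pressure under pentobarbital, and a lower baseline leaves less room for a fall. To explain these results, though, a shift would have to act differently on two peptides given after the same pretreatment. A lower baseline would tend to shrink both responses, yet bradykinin's grows greatly. Likewise, unchanged bradykinin responses after Plummer's inhibitor argue against a general loss of responsiveness. I would report baselines, but they are an unlikely explanation.

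Could a pressure floor hide potentiation of the analogue? It might at the highest doses, but across a 256-fold range, potentiation should still show at the lower ones.

My explanation is therefore that the analogue acts largely as a precursor, with little activity of its own until a carboxypeptidase, probably plasma N or membrane-bound M, releases bradykinin. Plummer's inhibitor reduces that activation while leaving ready-made bradykinin effective. The weak effect of enalaprilat suggests that the extended peptide largely escapes pulmonary inactivation and releases bradykinin downstream, near its vascular receptors, where converting enzyme has little opportunity to intervene. That location is an inference from the pattern. The remaining half of the response could reflect incomplete inhibition, another activating enzyme or some direct agonism, and it does not mean that exactly half the conversion remains. I would expect the B2 antagonist icatibant to block both peptides.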